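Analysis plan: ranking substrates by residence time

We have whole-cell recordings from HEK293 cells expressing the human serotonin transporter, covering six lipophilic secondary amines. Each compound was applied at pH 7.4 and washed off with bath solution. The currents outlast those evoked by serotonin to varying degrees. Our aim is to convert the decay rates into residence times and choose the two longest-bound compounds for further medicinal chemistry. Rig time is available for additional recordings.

Ranking these decays could select the compounds that load cells best, regardless of how long they stay bound. Neutral amine diffuses into the cell, leaks out during washout and reactivates the transporter. We will therefore base the ranking on new recordings.

1. We will record everything, including serotonin, in MES-buffered bath at pH 5.5, which cuts the neutral fraction about 80-fold. The pipette will hold low-sodium, high-potassium solution at pH 7.2.

2. We will confirm that serotonin's Km shifts only modestly, staying near 1 µM.

3. Substrates will be applied for 5 seconds at −60 mV. Currents will be normalized to 10 µM serotonin in the same cell and fitted with I = Imax·C/(Km + C). A downturn will flag continuing accumulation.

4. For the decisive measurement, we will apply each substrate at five to ten times Km and switch directly into 100 µM cocaine at pH 5.5, within 100 ms. Even acidic buffer permits rebinding, whereas the blocker captures transporters as they return outward. This can erase the entire difference from serotonin.

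5. We will fit single exponentials and compare them with identically treated serotonin, whose rate of about 3 s⁻¹ reflects the potassium-dependent return step. Compounds that match it will be left unranked, because their off-rates are unresolved. Only those that remain slower will advance, with 1/k reported as the time constant of release or a slow conformational step.

6. We will repeat with tenfold more substrate. Further slowing will suggest residual permeation.

Each rate will be reported with its ionic conditions. Binding affinity and peak recovery with high internal sodium will not break ties, since neither measures release during forward cycling.

This approach rests on few compounds, and results elsewhere are mixed. The analyst should check it by comparing buffer and blocker decays in the same cells before any compound is selected.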